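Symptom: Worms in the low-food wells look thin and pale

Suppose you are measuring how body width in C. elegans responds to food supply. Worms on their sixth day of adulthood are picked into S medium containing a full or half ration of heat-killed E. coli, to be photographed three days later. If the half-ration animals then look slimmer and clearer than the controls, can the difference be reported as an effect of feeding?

The usual approach is to measure both groups and attribute the difference to nutrition, and its flaw appears when the animals meet the reduced ration as larvae. Going by experience at the bench rather than a formal dilution series, halving heat-killed food in liquid can divert larvae into dauer, whereas live food has a much wider margin. Dauers are slender, so a difference in life stage can pass for weight loss.

These worms were six days into adulthood when their food changed. Entry into dauer is a decision made by young larvae, and adults cannot make it, whatever heating does to the bacteria. Both groups consist of adults of the same age, so the ordinary reading holds.

Complete the measurement in the normal way:

1. Collect the adults from each well on the scheduled day, keeping track of which well they came from.
2. Mount and photograph both groups by your standard method, at the same magnification and illumination.
3. Convert pixels to micrometers with the calibration for that objective.
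4. Measure each animal's width at the same landmark, such as the vulva, perpendicular to the long axis of the body.
5. Average the widths within each well. The well is the replicate, because food was assigned by well.
6. Average the well means for each ration, and calculate the percentage difference as 100 × (half-ration mean − full-ration mean)/full-ration mean. Obtain its confidence interval from the variation among wells.

Keep the thin, pale animals in the data set, and report the difference as the effect of three days on half rations on adult body width.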